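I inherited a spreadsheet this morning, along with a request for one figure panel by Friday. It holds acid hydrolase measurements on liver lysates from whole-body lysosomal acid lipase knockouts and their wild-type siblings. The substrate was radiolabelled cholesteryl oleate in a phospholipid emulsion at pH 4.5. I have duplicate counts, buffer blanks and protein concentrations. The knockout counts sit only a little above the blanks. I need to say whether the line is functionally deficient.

Could other enzymes be disguising the loss? That would worry me with triglyceride or retinyl ester emulsified in phosphatidylcholine alone, where this lipase is weakly activated and other acid lipases can keep knockout totals looking normal. But these tubes contained cholesteryl oleate, and lysosomal acid lipase is limiting for its hydrolysis. I can read the low counts at face value.

I will subtract blanks, normalise to protein and time, average each animal's duplicates, and plot the genotype difference with its confidence interval. A clear reduction supports functional deficiency.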